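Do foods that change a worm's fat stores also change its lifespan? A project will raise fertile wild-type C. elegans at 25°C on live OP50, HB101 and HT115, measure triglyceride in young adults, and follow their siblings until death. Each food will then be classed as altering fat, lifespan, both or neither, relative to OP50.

The classification depends on how lifespan differences arise. Under these conditions, HB101 and HT115 lengthen mean life by around 15%, acting chiefly in the first ten days of adulthood.

At a given death time, let n worms be at risk, a fraction p of them on OP50, and let d die. If food is irrelevant, OP50 should contribute dp deaths, with variance v = dp(1 − p)(n − d)/(n − 1). Call its observed excess x. For weights w, compare (Σwx)²/Σw²v with chi-squared on one degree of freedom.

Logrank sets w = 1. Here the early excesses carry the signal, while later ones add variance or even cancel it. A real benefit can go undetected, falsely suggesting that fat changes without lifespan changing. Setting w = n emphasizes the early period, when most worms are alive, and yields the generalized Wilcoxon test.

That weighting sacrifices sensitivity to late effects, so fix Wilcoxon as primary beforehand and report logrank too. Then replace the four classes with a plot of triglyceride change against the difference in Kaplan-Meier mean lifespan, with confidence intervals on both axes.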